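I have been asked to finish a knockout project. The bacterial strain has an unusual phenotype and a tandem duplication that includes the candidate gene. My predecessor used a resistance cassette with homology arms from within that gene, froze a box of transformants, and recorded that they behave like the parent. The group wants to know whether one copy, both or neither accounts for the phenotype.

What is actually in this box? The cassette fits both copies, but recovery can be so lopsided that every tube holds the same knockout, with the important copy untouched. Counting unchanged clones cannot settle anything yet.

I need two PCRs per clone. Both use a primer past the insertion site. Its partner sits outside the duplication for the first copy and across the junction for the second. The product that grows by the cassette's net length identifies the hit, and the junction product confirms that the duplication survived.

I will type about a dozen clones from separate transformations, to avoid siblings. If both mutants appear, I can compare them directly.

If only one appears, I can call only that copy dispensable, within my assay's resolution. More picking might never deliver the other. I would try a homology arm specific to its position, without assuming success, and compare reporters carrying no promoter, the native promoter, and the junction plus promoter. Stronger junction activity would implicate the second copy, but showing necessity still takes its knockout.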